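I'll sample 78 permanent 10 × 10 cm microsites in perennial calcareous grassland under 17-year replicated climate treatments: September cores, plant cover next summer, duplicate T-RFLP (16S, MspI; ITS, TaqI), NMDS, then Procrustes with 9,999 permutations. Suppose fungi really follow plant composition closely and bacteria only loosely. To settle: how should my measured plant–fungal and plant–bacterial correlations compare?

Picture three maps of the same 78 microsites, one each for plants, fungi and bacteria. Procrustes tells us how well two maps overlay after rotation and scaling. To lose the true ordering, we would need something that scrambles the fungal match or inflates the bacterial one enough to close a large gap.

We might first worry about taking cores in September and recording cover the following summer. In annual vegetation, a 10 cm patch could change completely in that time. Here we have permanent positions in perennial turf after 17 years of treatment, so most plants will still be where they were. The lag should weaken both matches a little, without reversing them.

Then we have the resolution of T-RFLP. Unrelated taxa can share a fragment length, rare ones go undetected, and NMDS compresses things further. But ITS varies enough in length and sequence for TaqI profiles to capture turnover among dominant fungi, and the 16S MspI profiles also merge many taxa. We have no reason to expect a severe loss on the fungal side alone.

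Finally, climate treatment and soil depth could move all three communities together. That matters if we claim that plants cause the microbial patterns, but our question concerns concordance. Shared drivers strong enough to make bacteria track plants closely would contradict the loose relationship we have assumed.

So we should expect the plant–fungal Procrustes correlation to be higher than the plant–bacterial one, with a correspondingly smaller residual, since m² = 1 − r². Measurement noise will probably make both matches weaker than the underlying ones. With 78 microsites, even the loose bacterial match may be significant, and both could reach the permutation floor of 0.0001, so we compare the r values, using the same number of NMDS dimensions.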